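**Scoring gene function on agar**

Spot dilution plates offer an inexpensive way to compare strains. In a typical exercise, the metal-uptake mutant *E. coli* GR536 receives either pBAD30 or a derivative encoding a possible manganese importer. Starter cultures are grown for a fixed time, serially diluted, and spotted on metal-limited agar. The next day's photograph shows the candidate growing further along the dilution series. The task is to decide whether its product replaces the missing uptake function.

A spot records how many cells survived as well as how well they obtained metal. GR536 contains a ϕ80 prophage, and unmodified pBAD30 encourages it to lyse the host. Because disrupting the cloning site lessens this effect, an insert can improve the spots without doing anything useful. A photograph cannot distinguish these explanations, so proceed as follows.

1. Establish whether the reference is healthy. This matters most. Include the host alone, a vector with an unrelated insert or deleted cloning site, and ideally an inactivated candidate. Leave out plasmid selection for the host alone. Weakness confined to the empty vector suggests false rescue.

2. Follow the same strains in liquid, measuring about ten times an hour. Inspect linear plots for pauses or falls below an OD600 of about 0.25. Later regrowth can conceal them.

3. Repeat with plentiful metal. Starvation is an unlikely explanation for lysis that continues.

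4. Centrifuge samples collected near the pause, and spot tenfold dilutions of supernatant on soft agar seeded with sensitive cells. The titre in plaque-forming units per millilitre is plaques × fold dilution / millilitres spotted. An absence of plaques on a matched Δ*fhuA* lawn supports ϕ80, and sequencing can confirm the prophage. Count viable cells too, since cultures that grow almost normally can release abundant phage.

5. Rebuild the comparison. Remove the host's FRT-flanked resistance cassettes with FLP recombinase, which also reduces lysis, and use an inactive-insert or cloning-site-deleted reference. The prophage is still present, so verify that this reference grows like the host alone, with no early fall.

6. Repeat the plates. Accept complementation only if the candidate surpasses the verified references specifically on restrictive agar. Demonstrating transport requires measuring uptake.

The mechanism is unknown, and the evidence rests on one host–vector pair and one unrelated insert. Elsewhere, an empty vector that passes these checks remains suitable, even in a host with a prophage.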